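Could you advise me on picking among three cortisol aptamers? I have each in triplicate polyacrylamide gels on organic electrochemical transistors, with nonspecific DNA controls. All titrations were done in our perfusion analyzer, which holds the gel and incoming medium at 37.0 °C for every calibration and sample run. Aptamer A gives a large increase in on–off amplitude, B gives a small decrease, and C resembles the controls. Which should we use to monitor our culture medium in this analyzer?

A hasty report would say that C cannot bind cortisol, when your data show only that it gives no signal in this instrument. That distinction does not change your choice.

Transistor screens go wrong when the sensor is tested at one temperature and used at another. The refolding that accompanies binding appears to depend on temperature, so a response can disappear or switch direction. Your gels are at 37.0 °C during both calibration and use. The size and direction you measured are therefore the ones you will get, and screening at other temperatures would not improve the selection.

Go ahead with A, provided its replicates agree and its range covers your samples. In your culture medium, let the blank amplitude ΔV₀ stabilize, then add ascending cortisol standards for 15 minutes each. Calculate R = ΔV − ΔV₀ and fit R = Rmax·c/(KD + c), where c is free cortisol and KD is apparent. Read unknowns from c = KD·R/(Rmax − R), staying well below saturation, and confirm recovery with a spiked sample.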